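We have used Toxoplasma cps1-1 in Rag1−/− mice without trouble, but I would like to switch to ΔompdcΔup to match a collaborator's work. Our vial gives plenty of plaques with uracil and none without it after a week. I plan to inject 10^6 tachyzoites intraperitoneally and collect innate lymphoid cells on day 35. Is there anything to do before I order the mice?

Compare the strains' uracil thresholds first, because plaque tests miss slow growth on traces. Infect fibroblasts with washed parasites, add zero or 0.25–512 µM uracil in twofold steps, and count parasites per vacuole at 32 hours. Note where each strain first exceeds its zero control. Expect ΔompdcΔup to start near 1 µM, roughly thirtyfold below cps1-1. At your dose, it can multiply without reverting and will probably kill these mice within three weeks, so keep cps1-1. Host uracil is the likely but unproven cause. Pilot your chosen dose through day 35 with humane endpoints.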